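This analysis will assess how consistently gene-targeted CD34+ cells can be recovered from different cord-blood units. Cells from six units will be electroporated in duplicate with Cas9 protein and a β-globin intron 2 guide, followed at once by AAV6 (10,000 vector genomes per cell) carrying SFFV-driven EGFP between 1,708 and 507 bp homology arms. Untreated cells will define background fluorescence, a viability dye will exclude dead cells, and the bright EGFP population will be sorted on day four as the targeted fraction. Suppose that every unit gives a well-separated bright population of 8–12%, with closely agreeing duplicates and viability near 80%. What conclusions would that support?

My first question is whether bright EGFP means integration, since the donor carries its own promoter and can express as an episome. Untreated cells show me only autofluorescence, so they can't answer that. However, unintegrated AAV6 generally gives dim expression in CD34+ cells and is diluted as they divide, whereas an integrated SFFV cassette gives a much stronger signal. To mislead me, episomes would have to produce a separate bright peak in about a tenth of the cells from every unit. I'd expect a dim shoulder from them, so the clear separation on day four is reassuring.

Next I wonder whether the cassette could have landed elsewhere. AAV can be captured at spontaneous or off-target breaks, but with a reasonably specific guide I'd roughly expect that in around one percent of cells or fewer. It could contaminate the sorted fraction, but is unlikely to explain 8–12%. Both homology arms are long enough for repair despite their asymmetry, and adding the donor immediately makes it available while breaks are being repaired. A donor-only sample and junction digital PCR on sorted cells would put a number on purity, though I wouldn't expect them to overturn the comparison between units.

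I'd conclude that the procedure reproducibly yields a sortable population strongly enriched for targeted cells, at about 10% of live cells across these six units, with good day-four viability and little technical or between-unit variation. That corresponds to roughly 80,000–120,000 bright cells per million viable cells before sorting losses, and it is a reasonable planning figure for similar units. The result applies to the cultured CD34+ population as a whole. Whether one or both alleles are targeted, and whether long-term repopulating stem cells are targeted equally well, would need genotyping and transplantation respectively.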